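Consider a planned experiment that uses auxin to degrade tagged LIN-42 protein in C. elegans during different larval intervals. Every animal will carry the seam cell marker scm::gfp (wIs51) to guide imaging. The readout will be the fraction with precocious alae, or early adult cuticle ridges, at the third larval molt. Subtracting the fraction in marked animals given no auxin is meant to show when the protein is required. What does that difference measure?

Let p be the fraction of depleted animals that would make early alae without a marker. Let r be the factor by which the marker changes that fraction. The observed frequency is then r × p.

If untreated animals develop normally, their frequency is zero whatever r is. The planned difference is therefore r × p − 0 = r × p. Sharing the marker between groups does not cancel it, and a small difference could mean either a small p or a small r.

In lin-42(ox461) nulls, r is close to zero for wIs51, about a quarter for mlt-10::gfp (mgIs49), and about one for elt-5::his-24::mCherry (gaIs233). Those values cannot be assumed for auxin depletion, but a small r here would hide an interval in which LIN-42 is essential.

Separating the terms requires measuring p directly, which gives r = marked frequency ÷ unmarked frequency.

Give marked and unmarked siblings identical depletion, long enough to produce early alae in the unmarked line, with ample food at 20°C. Score at least 20 each at the third molt by differential interference contrast. Calculate the ratio for any alae and again for complete alae. If both are near one, keep the marker. Otherwise, map the intervals in unmarked animals.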